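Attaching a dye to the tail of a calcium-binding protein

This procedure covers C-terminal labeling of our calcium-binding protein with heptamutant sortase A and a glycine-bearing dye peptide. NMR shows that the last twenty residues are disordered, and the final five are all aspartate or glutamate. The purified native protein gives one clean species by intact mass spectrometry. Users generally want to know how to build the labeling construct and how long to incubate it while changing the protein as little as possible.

Insert one glycine between this tail and the recognition motif, and allow about four hours at room temperature. Direct attachment looks reasonable because the tail is exposed, but neighboring acidic residues can leave ligation slow and incomplete despite that flexibility.

1. Read the five or so residues before the motif in every new construct. Truncations change this neighborhood, and a disordered end without an acidic cluster may need no spacer.
2. Choose the spacer before cloning, since this is the most consequential decision. One glycine keeps the tail nearly native and should allow most of it to react within hours. For a variant that degrades quickly, use a ten-residue glycine-serine spacer, which can finish in roughly half an hour. Either design also needs the customary glycine after the motif.
3. Set up a small room-temperature reaction and sample every 30 minutes for four hours. Reference conditions are 50 µM substrate, 10 µM heptamutant sortase and 10 mM triglycine at pH 6.8 with 50 mM NaCl. A short, cold incubation will probably leave much substrate behind.
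4. Base your schedule on a pilot containing the actual dye peptide at the concentration you will use. The reference recipe has a 200-fold excess of partner, and a smaller excess may react more slowly or less completely.
5. Deconvolute the intact mass spectra and calculate conversion from peak areas as product / (product + substrate + hydrolyzed protein). Group solvent adducts, such as acetonitrile at +41 Da, with their parents because they represent the same protein. Stop when product levels off.
6. Compare the conjugate with native protein by spectroscopy or a calcium-binding assay. A small insertion may disturb little, but similar spectra alone do not establish normal function.

This guidance rests on limited evidence with one enzyme variant and buffer. Charge is not proven to be the cause, and the number of acidic residues needed is unknown, so trust your own time course over these estimates.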